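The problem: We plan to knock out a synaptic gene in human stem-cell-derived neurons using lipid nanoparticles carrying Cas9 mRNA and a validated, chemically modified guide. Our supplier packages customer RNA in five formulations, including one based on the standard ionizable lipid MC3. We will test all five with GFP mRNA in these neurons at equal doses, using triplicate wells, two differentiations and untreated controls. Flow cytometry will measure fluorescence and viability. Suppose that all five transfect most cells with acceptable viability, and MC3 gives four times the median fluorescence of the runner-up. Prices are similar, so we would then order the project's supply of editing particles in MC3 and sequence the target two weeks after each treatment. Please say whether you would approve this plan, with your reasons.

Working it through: The screen measures expression of a short reporter, whereas the purchase depends on editing with a different cargo. Replication is adequate, and a fourfold gap across two differentiations is unlikely to be noise. Toxicity and failure to enter neurons are answered by the supposed results. What remains unmeasured is whether the formulations keep their ranking when the RNA changes.

There is a plausible way for them not to. Cas9 mRNA is roughly four to five times longer than GFP mRNA, and it travels with a short, chemically modified guide. RNA is a structural component of these particles, so changing it can alter loading, internal organization and endosomal release differently for each lipid mixture. MC3 could deliver GFP very well while releasing too little intact Cas9 message or guide. Validation of the guide shows that it cuts when available, without showing that these particles make it available.

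In favour of the plan, uptake and endosomal escape depend substantially on the lipids, and MC3 can carry both short and long RNAs. It may well work. However, all five formulations already reach most cells, so its whole advantage is brightness. Knockout stops improving once both alleles are disrupted, and extra protein helps little if guide is limiting. The fourfold lead is therefore only modest evidence of better editing. A reversal is a real risk, although these data cannot say which competitor would win.

Sequencing at two weeks is reasonable, since indels can accumulate slowly in neurons. As scheduled, however, it would reveal poor editing only after the supply had been bought, and it could never reveal that a rejected formulation was better. A pilot would cost a few small batches and some weeks, which is little against the entire project.

The bulk order should not be approved on fluorescence. Small batches of all five formulations should be made with the actual Cas9 mRNA and guide, applied at equal RNA doses, and sequenced at two weeks. The order should go to whichever gives the most frameshift alleles at acceptable viability.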